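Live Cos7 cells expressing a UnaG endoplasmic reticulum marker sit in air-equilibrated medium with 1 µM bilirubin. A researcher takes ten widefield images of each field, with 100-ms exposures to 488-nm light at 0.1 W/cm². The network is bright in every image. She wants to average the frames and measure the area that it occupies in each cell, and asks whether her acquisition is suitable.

UnaG darkens when light oxidizes its bilirubin, at a rate in air of k_off ≈ 0.10 × intensity. At the 300 W/cm² used for localization, this gives 30 s⁻¹. Events are then photon-poor and long exposures harm cells, which calls for glucose oxidase and catalase alongside bilirubin.

Here the intensity is 0.1 W/cm², so k_off ≈ 0.01 s⁻¹. Over one second of total exposure, the darkened fraction is at most about 1 − exp(−0.01), or 1%. The light dose is tiny, and no single molecules need detecting. She should keep her medium, average the frames and measure as planned.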